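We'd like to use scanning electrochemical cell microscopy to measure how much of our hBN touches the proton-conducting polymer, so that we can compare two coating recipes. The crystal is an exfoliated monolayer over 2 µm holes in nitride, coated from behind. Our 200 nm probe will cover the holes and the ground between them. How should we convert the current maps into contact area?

You would be using the place where current enters to locate the place where it leaves. Those can differ whenever a gap lets it run sideways beneath a sheet.

Coating creates such gaps by wrinkling the hBN. Counting every active pixel could then overstate contact, suggest that polymer has crept over the nitride, and favour whichever recipe wrinkles the crystal more. The meniscus would add to the error by broadening narrow lines.

A wrinkle that reaches a hole can carry protons from supported crystal, probably through trapped water, so activity there doesn't prove polymer contact. Evidence is limited, so check both recipes. After coating, collect atomic force height and adhesion maps that include holes beyond the scan, and overlay the current. Set your threshold from flat supported areas clear of ridges and rims. List lines that trace back to holes separately, examine unconnected patches for leakage or damage, and treat even unwrinkled active area within the holes as only a rough proxy for contact that needs independent confirmation, since the crystal's own permeability varies from place to place.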